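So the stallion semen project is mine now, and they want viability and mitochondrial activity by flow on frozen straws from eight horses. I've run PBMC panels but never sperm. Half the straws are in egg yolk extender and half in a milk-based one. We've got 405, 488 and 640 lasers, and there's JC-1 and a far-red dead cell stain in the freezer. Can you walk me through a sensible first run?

Your two dyes will work, but I'd add Hoechst 33342 on the 405 laser. Yolk and milk particles overlap sperm in scatter and can count as live cells, so you need a DNA gate. Practice with one straw per extender.

Thaw 0.5 mL straws at 37°C for 30 seconds and check motility. Dilute slowly in warm, protein-free Tyrode's or PBS, spin at 400 to 600 g for five minutes, and resuspend at about 2 million per mL. Washing matters because extender protein consumes amine-reactive dead stains, assuming yours is one.

Stain with the dead dye at 1:1,000, 1.5 µM JC-1 and about 2 µg/mL Hoechst for 20 minutes at 37°C in the dark. Run promptly, without fixing or icing. Include unstained, single-stained and extender-only tubes, snap-frozen sperm as a dead control, and 10 to 20 µM CCCP to set the low-potential gate.

Use log scatter and a slow flow rate, gate Hoechst-positive singlets, and collect 10,000 sperm. Report percent live and percent of live sperm with high orange JC-1 signal. Roughly 30 to 60% live is ordinary.

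For the real runs, use two or three straws per horse and stagger the thaws to keep timing identical. If each horse was frozen in only one extender, you can't separate extender from stallion effects.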